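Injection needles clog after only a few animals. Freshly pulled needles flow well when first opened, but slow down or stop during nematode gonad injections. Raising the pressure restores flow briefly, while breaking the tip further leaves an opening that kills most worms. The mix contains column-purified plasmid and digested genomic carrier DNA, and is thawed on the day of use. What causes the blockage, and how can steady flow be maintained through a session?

The likeliest cause is fine particles in the mix, such as column silica, dust or precipitate, which flow packs into the tip. Incompletely digested carrier is next, since long DNA is viscous and forms aggregates. Worm tissue can also plug the opening.

To distinguish them, pulse a fresh needle into oil a few dozen times without touching a worm. If it slows while a needle of filtered buffer keeps flowing, the mix is responsible. If both slow, suspect dirty capillaries or too fine a tip. Blockage only after penetration points to tissue.

For the next session:

1. Thaw the mix completely, then spin at top speed in a microfuge for 10 to 15 minutes. Move the upper half to a clean tube and load from its surface. This alone often solves it.
2. Check the carrier on a gel. If much stays near the well, redigest, clean it up and dissolve it fully. DNA ladder or empty plasmid is an easier filler unless you need complex arrays, for example for germline expression.
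3. Keep total DNA around 100 to 150 ng/µl to limit viscosity.
4. Load three or four clean filament needles with about 0.5 µl each, and keep the spares in a humid box.
5. Open the tip to about 1 µm and leave it under oil between animals so it cannot dry. Maintain slight positive pressure to keep cytoplasm out.
6. Let worms crawl on an unseeded plate to shed bacteria, and give a clearing pulse after each injection.

When flow slows, stroke the tip gently across the agarose pad while pulsing. If two tries fail, change needles, as more pressure tends to pack the plug tighter. Should spun mix still clog, pass it through a 0.22 µm spin filter or prepare the plasmid again, and try a shorter needle taper. Store the good mix in single-use aliquots and spin each after thawing.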